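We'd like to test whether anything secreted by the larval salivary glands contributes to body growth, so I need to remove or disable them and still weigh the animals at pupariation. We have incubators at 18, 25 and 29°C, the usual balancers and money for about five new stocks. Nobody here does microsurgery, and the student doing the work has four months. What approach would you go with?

I'd kill the glands genetically by crossing UAS-hid to a GawB-derived hsp70-Gal4, with no heat shock. Uninduced, it is active in the glands throughout larval life and apparently nowhere else. AB1, C147, T155 and 34B are listed as gland drivers but kill the larvae with hid, probably through expression in vital tissues. Order hsp70-Gal4 (check the construct, as others may differ), UAS-hid, UAS-nuclear-GFP, UAS-dominant-negative PI3K and fkh-Gal4 as a second, less specific driver. Avoid Sgs3-Gal4, which comes on in mid third instar, after much of the opportunity to affect growth has passed.

Rear at 25°C and stay below 30°C even during handling, since heat can induce this driver everywhere. Give all genotypes fresh, moist yeast paste, roughly equal parts dry yeast and water, as the glands probably lubricate food.

In the first month, cross each driver to GFP and inspect the brain, ring gland, gut, fat body and discs in each instar. Pilot the ablation, dissecting about ten larvae each in second and third instar to check that the glands have gone. Survival is uncertain, so count the fraction that pupariate and scale up accordingly. If remnants persist, 29°C is possible but leaves little margin.

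If every larva dies, change the driver, since Gal80ts may not rescue it. If the glands resist killing, dominant-negative PI3K will stunt them, though remaining secretion makes a negative result less informative.

Use months two and three for the measurements. Collect eggs for four hours and transfer 30 newly hatched larvae per vial, with driver-only and hid-only controls crossed to the same background. Use homozygous parents or larval balancer markers so you can identify the right progeny. Aim for five vials per genotype in each of three independent runs, treating vials as replicates. Rinse, blot and weigh white prepupae in same-sex groups of ten on a balance reading to 0.01 mg, sexing them beforehand as larvae by gonad size. Record time to pupariation too, because slow growers can reach normal weight by feeding longer, and measure puparium volume and, if they eclose, adult weight, since missing glands and glue alter mass themselves.

Keep the last month for a dyed-food intake assay and repeats. Smaller animals that eat normally, ideally with both drivers, would support a secreted growth signal, though proving it would take knockdown or rescue of a candidate factor.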